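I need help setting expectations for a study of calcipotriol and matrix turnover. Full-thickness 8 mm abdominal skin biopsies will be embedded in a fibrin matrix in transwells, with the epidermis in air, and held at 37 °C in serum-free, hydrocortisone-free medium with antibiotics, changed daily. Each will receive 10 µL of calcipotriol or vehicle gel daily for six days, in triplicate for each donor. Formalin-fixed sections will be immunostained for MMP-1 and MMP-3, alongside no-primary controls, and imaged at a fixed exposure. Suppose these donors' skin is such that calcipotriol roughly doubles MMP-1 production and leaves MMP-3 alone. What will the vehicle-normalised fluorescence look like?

Six days without serum or hydrocortisone is the detail that stands out, because excised skin gradually deteriorates and switches on MMP-1 and MMP-3 as part of its wound response. However, full-thickness skin held at an air–liquid interface with daily feeding generally remains viable and responsive for about a week. Omitting hydrocortisone also avoids suppressing the enzymes you want to measure. Deterioration would have to be severe enough to stop the cells responding, which is unlikely over this period, and the background induction is shared by each donor's vehicle biopsies, so it is already in your denominator.

Expect calcipotriol to raise MMP-1 fluorescence to roughly twice the vehicle value, perhaps somewhat less because immunostaining is only semi-quantitative, while MMP-3 stays close to 1. Vehicle sections should show visible staining for both, with the no-primary controls dim. Absolute brightness will vary between donors, but averaging the triplicates and normalising within each donor should reveal a selective rise in MMP-1.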